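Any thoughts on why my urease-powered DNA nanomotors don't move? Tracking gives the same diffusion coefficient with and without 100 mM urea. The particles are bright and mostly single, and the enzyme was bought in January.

My first suspect is too little active urease, through ageing or poor attachment. Brightness only confirms the dye. Add 100 mM urea and phenol red to purified motors and, separately, enzyme stock, both barely buffered near pH 6.5. Active samples turn pink within minutes to an hour.

If the stock fails, replace it. If only the motors fail, check attachment on a gel and reconjugate with less crosslinker, sparing urease's essential cysteine.

If both work, salt may be suppressing propulsion. Use the most dilute buffer your structures tolerate, avoid phosphate, which inhibits urease, and record immediately after adding fresh urea.

Expect modestly enhanced diffusion at best, so compare hundreds of tracks against enzyme-free controls. If nothing changes, try heavier, asymmetric loading, with urease-coated silica microparticles as a positive control.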